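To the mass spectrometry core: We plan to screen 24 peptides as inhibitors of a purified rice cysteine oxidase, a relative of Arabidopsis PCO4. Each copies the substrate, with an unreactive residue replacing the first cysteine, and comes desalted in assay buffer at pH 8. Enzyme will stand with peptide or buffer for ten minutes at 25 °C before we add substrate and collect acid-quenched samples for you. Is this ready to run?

Thanks for the details. Leftover acid from synthesis is the usual concern with peptide libraries, but your desalted, buffered stocks take care of that.

I am more interested in the interval when the enzyme has something that resembles its substrate but cannot be processed. Binding can change a protein's shape, and if that change outlasts the binding, the assay measures the enzyme's history along with any inhibition.

With PCO4, preincubation with unreactive mimics can raise the rate several-fold, enough for an inhibitor to look like an activator. The enzyme probably stays in a more active conformation after substrate displaces the mimic. Whether the rice enzyme does so is only a suspicion, but your ten-minute wait gives it the opportunity. The buffer wells never meet a mimic and cannot correct for it, so you could discard your best peptides.

Before booking the full run, please send us three or four candidates tested in both orders. In one set, put the candidate in the substrate mix so that the enzyme meets both together. In the other, keep your preincubation. Give each set its own buffer and unrelated-peptide controls, quench at 0, 0.5, 1, 1.5, 2 and 5 minutes, and divide each initial rate by that of its buffer control. If the ratios agree between orders, your plan is reasonable as written. If preincubation raises them, screen all 24 by simultaneous addition and treat preincubation as a separate experiment.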